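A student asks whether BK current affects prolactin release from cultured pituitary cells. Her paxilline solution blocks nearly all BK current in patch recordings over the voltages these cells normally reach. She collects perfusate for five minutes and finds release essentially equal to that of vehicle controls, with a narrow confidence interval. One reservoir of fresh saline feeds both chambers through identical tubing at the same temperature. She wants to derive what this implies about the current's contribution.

Suppose a fraction f of release depends proportionally on the current, and the drug blocks a fraction b. Release relative to control is then R = 1 − fb, giving f = (1 − R)/b.

In culture medium, even without serum, b can fall well below its saline value within minutes, and must be measured using drug incubated in that medium. Here, both chambers receive the same fresh saline, so her measured b applies directly. With b and R both near one, f is near zero. She can reasonably conclude that BK current contributes little under these conditions.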